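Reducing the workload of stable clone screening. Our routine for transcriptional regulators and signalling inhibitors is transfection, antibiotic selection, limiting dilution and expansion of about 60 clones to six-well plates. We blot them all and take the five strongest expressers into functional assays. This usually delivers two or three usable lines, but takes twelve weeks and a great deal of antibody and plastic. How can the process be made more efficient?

Screen in 96-well plates and choose clones by function before expanding them. The strongest expressers are not necessarily the best, since high levels of these proteins often slow growth and favour silencing. A regulator that represses its own gene or its stabilising partners may also work well with total protein at or below the parental level, so don't require an increase in such clones, even in a prescreen.

1. Link the resistance marker to your gene through an IRES or 2A peptide, so most survivors express it. PiggyBac or Sleeping Beauty delivery further improves the yield.
2. Test the selected pool for expression and function, and freeze some. If a pool will do, two or three independent ones can be ready in three to four weeks.
3. If you need clones, seed two plates at 0.5 cells per well with 20 to 30% conditioned medium, and mark wells with single colonies.
4. Split about 24 clones into replicate plates. Keep one growing and assay the others by pathway reporter, phosphoprotein staining or target gene qPCR, alongside empty vector controls.
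5. Expand the best six to eight, confirm full-length protein on one blot, ideally by its tag, freeze early and keep three that behave consistently.

Expect roughly eight weeks, with far fewer blots. If the functional assay won't scale down, prescreen by immunofluorescence, which also exposes patchy expression. Stain for the tag and keep faint positives too. If expression keeps fading, switch to a doxycycline-inducible vector.

Before changing over, run the plate assay on your old successful and failed clones to check that it separates them.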